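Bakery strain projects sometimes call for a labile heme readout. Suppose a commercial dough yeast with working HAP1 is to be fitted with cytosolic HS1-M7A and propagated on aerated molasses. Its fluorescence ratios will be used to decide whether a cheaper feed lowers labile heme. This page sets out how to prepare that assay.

1. Calibrate M7A and HS1 between depleted and hemin-saturated cells, because M7A's customary 20-60% loading comes from HAP1-defective S288C. Functional Hap1 often leaves it nearly empty without deficiency, though sometimes at 40%.
2. Read both on the standard feed on two days, since that pattern isn't established for bakery strains or respiring cultures.
3. Keep M7A if it clears both limits beyond noise, because it can then show a fall.
4. If M7A is empty and HS1 well loaded, try HS1. Its advantage is unproven, so require a response to partial succinylacetone depletion before comparing feeds.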